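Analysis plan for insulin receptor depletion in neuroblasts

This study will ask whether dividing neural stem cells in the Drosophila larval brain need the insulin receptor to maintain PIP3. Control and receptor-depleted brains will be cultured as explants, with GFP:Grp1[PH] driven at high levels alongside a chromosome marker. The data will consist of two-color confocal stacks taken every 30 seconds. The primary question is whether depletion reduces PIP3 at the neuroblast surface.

The conventional endpoint would be the brightness or area of the enriched region, but either could overstate PIP3 after receptor loss. In early embryos, this sensor at high levels can remain polar and spread without Torso, conceivably by binding other phosphoinositides. The reduction in individual pole buds also depends on stage, emerging at cycle 10 metaphase. Those observations are limited, so a separate pilot will check persistence, weaker expression and timing in neuroblasts.

Our endpoint will be each cell's mean raw membrane intensity divided by its mean raw cytoplasmic intensity. Membrane will be the dilated three-dimensional cell mask minus the eroded mask, restricted to pixels above 105% of perinuclear cytoplasm. Cytoplasm will be the eroded mask without the nucleus.

Traces will be synchronized at metaphase, extended back at least 300 seconds, averaged per larva and plotted in full. Larvae will be compared by a Mann–Whitney test at one time fixed from the pilot. Alternative thresholds will reveal whether pixel selection compresses differences, and a general membrane marker will control for geometry. All ratios will be interpreted as relative.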